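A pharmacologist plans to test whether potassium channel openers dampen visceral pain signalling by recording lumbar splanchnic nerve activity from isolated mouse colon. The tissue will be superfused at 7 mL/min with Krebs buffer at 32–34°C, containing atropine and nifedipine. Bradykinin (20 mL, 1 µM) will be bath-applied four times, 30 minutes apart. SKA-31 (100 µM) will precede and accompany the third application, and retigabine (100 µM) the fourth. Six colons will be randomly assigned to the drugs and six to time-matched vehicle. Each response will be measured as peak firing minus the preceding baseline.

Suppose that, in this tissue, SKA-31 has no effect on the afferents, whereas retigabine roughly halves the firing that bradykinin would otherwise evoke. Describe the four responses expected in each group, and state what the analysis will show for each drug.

Repeated-challenge protocols work most simply when the preparation recovers fully between stimuli, as it usually does after brief electrical stimulation. Colonic afferents exposed to bradykinin are unlikely to have that property. Each application delivers a high concentration for nearly three minutes, plus washout, and B2 receptors desensitize and internalize. Thirty minutes at 32–34°C probably won't restore the original sensitivity. I would expect the largest fall between the first and second applications, with smaller changes afterwards. That loss could rival the drug effect you want to measure, although your time-matched vehicle group will experience it too.

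A smaller concern is that retigabine may lower spontaneous firing during pretreatment. Subtracting the baseline immediately before bradykinin largely handles this, provided you don't use the earlier, drug-free baseline.

As a rough illustration, with the first response set to 100, vehicle colons might give 100, 65, 55 and 50, while treated colons give 100, 65, 55 and 25. The exact decline has to come from your recordings, but the groups should fall together through the third application and separate only at the fourth. Comparing treated responses with their own first response would wrongly credit SKA-31 with about 45% inhibition and exaggerate retigabine's to 75%. Instead, compare each application with the same application in vehicle colons, ideally after normalizing each colon to its second response. That analysis should show no effect of SKA-31 and roughly 50% inhibition by retigabine, although the diminished fourth response leaves a smaller absolute difference to detect with six colons per group.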